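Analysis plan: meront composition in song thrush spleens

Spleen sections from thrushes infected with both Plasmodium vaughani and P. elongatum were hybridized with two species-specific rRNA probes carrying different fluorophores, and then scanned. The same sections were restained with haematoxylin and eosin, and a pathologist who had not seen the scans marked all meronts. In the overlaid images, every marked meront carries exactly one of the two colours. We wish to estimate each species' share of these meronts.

The P. vaughani share in each bird will be V/(V + E), where V and E are the numbers of marked meronts bearing the vaughani and elongatum labels. The P. elongatum share will be its complement.

A ratio of this kind is unsafe when meronts are found only through the species probes. Any that fail to label then vanish from the denominator, the better-detected species looks too common, and a genus probe on a neighbouring section is needed to expose the gap. In this material, the meronts were located independently of the fluorescence, on the very same sections, and each received one species label. V + E is therefore already the full count, with nothing left unassigned. No further staining or sensitivity correction is required.

We will tabulate both counts and the share for each thrush, with a confidence interval. Summaries across thrushes will treat the bird as the unit of replication. A species will be described as predominant in a spleen when its interval lies wholly above one half.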